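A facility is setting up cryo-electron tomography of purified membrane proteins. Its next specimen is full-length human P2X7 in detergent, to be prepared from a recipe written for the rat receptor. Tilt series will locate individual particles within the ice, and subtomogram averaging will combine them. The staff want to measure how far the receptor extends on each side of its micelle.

Averaged density scales roughly as f × d, where f is the fraction of particles holding a domain in place and d is its full density. In human P2X7, scarce cholesteryl hemisuccinate (CHS) effectively lowers f for the cytoplasmic domains while sparing the rest. The rat recipe's 8 mM can therefore make the receptor look too short, and collecting more tomograms cannot raise f. Act at extraction instead, using 40 mM dodecyl maltoside with about 17 mM CHS. That concentration is empirical and unoptimized, so estimate f by 3D classification.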